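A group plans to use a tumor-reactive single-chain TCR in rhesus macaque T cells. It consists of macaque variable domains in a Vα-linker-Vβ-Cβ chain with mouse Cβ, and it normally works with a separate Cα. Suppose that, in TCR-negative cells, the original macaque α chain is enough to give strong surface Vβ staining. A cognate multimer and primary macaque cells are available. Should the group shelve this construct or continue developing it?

Begin with what produces the signal. The construct needs a partner to reach the surface, and the α in this assay has no ordinary β to join. Staining therefore shows that the pair can form. It cannot give the frequency in a T cell that also makes β.

With human chains, full-length β can cut that staining about fivefold, for reasons that remain unsettled. For macaque chains, a misleading result is thus a risk to test. The assay must be run with and without macaque β, chosen from another Vβ family so that the antibody still reports only the construct.

Now consider what multimer binding means. An intact construct might borrow the α chain's Cα while using its own Vα, so binding would not prove replacement. Silence it with a CDR3α point mutation, and verify surface expression without binding when Cα is supplied. Binding restored by parental α then indicates Vα replacement, though this cannot reveal new specificities.

The conditions follow from these points. Express the silenced construct alone, with Cα, with parental α, and with parental α plus β, and stain for Vβ and multimer. Include intact construct plus Cα, with and without an unrelated α, to see how much intended binding survives. If parental α fails to rescue the mutant, try other α chains by Vβ staining.

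Finally, loss of binding does not establish loss of function. Hybrids hidden by competition can still work in primary human T cells overexpressing parental α. In primary macaque T cells, therefore, compare silenced construct plus parental α with silenced construct plus Cα. Measure binding and function against processed antigen and pulsed peptide (10^−6 M for proliferation), since peptide can expose otherwise faint activity.

The group should continue through these tests and advance only on the primary-cell results. If mispairing persists, it should try a Vα-to-linker disulfide and retest before shelving the construct.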